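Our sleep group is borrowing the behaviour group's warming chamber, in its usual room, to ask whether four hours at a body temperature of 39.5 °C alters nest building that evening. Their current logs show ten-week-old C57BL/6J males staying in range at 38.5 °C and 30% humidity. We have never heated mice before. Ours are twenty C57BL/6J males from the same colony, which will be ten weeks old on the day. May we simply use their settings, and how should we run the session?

Yes, use 38.5 °C and 30% humidity. Borrowed settings become dangerous when the strain changes, since the chamber temperature required can move by around 5 °C. C58/J mice, for instance, are cooler at rest than yours but need only 33.5 °C, and they rise above 40 °C at 38.5 °C. With a new strain you would begin several degrees down and work upward. A different chamber, humidity, sex or age would also call for a recheck.

Your animals match the logged ones in strain, sex and age, and they are going into the same equipment. The setting has already been established for them, so you can go straight to the experiment.

1. Implant temperature transponders at least three days beforehand, and record baselines. Assign mice at random to heated and unheated groups.
2. Set up the chamber and cages as the behaviour group does.
3. Give every mouse, including controls, 0.5 ml of saline at the start, at two hours and at four hours.
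4. Check each animal every five minutes until its temperature steadies, and at least every twenty minutes from then on. Aim for 39.5 ± 0.5 °C.
5. Apply the routine safeguards agreed with your veterinarian. Reasonable ones are to ease the heat down if a mouse approaches 40 °C, and to take out and cool any that reaches 40.5 °C or appears distressed.
6. After four hours, bring the chamber through 32 °C, 28 °C, 23 °C and room temperature, allowing twenty minutes for each. Sudden cooling can push body temperature below normal, which could itself affect nesting.
7. Provide the nesting material once temperatures are back at baseline and the short bout of grooming that follows heating is over.

In your write-up, give the chamber setting, the body temperatures achieved and the transponder site, because readings under the skin can differ from those in the core or brain.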